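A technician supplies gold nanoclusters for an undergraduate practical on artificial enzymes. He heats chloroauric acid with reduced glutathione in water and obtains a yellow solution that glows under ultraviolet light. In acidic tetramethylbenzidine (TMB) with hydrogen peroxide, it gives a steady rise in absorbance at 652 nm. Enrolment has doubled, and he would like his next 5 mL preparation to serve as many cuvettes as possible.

**1. Which change will stretch the gold furthest?**

He should make the synthesis alkaline. His present mixture has a natural pH of around 2, which suits the familiar luminescent product. Raising it to about 10 before heating makes clusters that oxidize TMB on the order of thirty times faster, so each cuvette needs much less. Simply repeating the old recipe forfeits that advantage. The two products have similar mass and ligand content, and the reason for their different rates is unsettled.

**2. How should he prepare the batch?**

He mixes 3.68 mL water with 500 µL fresh 20 mM HAuCl₄ and rapidly adds 750 µL of 20 mM reduced glutathione. Next he adds 70 µL of 1 M NaOH and verifies a pH near 10, adjusting as necessary. Only then does he heat it, for 24 hours at 70 °C and 500 rpm, without ethanol or borohydride.

Had he wanted a protease sensor, he would now add about 0.5 mM cysteine-terminated substrate peptide and heat for 12 more hours. For the practical he goes straight to three exchanges into phosphate-buffered saline on 10 kDa filters, each lasting 15 minutes at 5,000 × g, followed by 0.22 µm filtration.

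**3. How will he know that it worked?**

The expected gain rests on sparse evidence, so he makes a small NaOH-free batch alongside. He tests both at the same gold concentration in TMB and 1 M peroxide at about pH 3, because the colour reaction still needs acid. Activity is the initial straight-line slope at 652 nm minus the slope without clusters, and a trace that bends early calls for dilution.

Microscopy should show cores around 1.7 nm, but rate decides the matter, whatever the glow. A disappointing gain means checking the synthesis pH and screening NaOH amounts. Ten is not a proven optimum, and other ligands, metals or substrates need their own screen.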